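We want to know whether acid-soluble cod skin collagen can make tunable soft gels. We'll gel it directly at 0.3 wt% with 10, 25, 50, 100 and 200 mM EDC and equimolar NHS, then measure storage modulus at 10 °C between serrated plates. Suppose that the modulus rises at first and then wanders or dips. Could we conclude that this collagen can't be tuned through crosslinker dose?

Slip is the usual suspect when wet gels read erratically, but your serrated plates guard against it. My concern is that you would be judging a material from a single proportion of two cooperating reagents. Raising both together explores just one line through the possible recipes, and a response that is disorderly along that line may be orderly along another.

Your line is NHS:EDC of 1. In acid-soluble tilapia collagen at the same concentration, stiffness loses linearity at ratios of 0.5 and 1. At 0.1, however, it climbs from about 150 Pa at 22 mM EDC to 1,500 Pa at 100 mM, then flattens without falling. The cause is unknown, so I can only suspect that cod behaves similarly. Still, your result would show only that the equimolar recipe tunes poorly, and you might reject a good collagen on the strength of it.

Before concluding anything, run a series at a ratio of 0.1 from the same lot. Use 22, 50, 100 and 200 mM EDC with 2.2, 5, 10 and 20 mM NHS, alongside equimolar gels at matching doses. Don't count a failure at 10 mM EDC against cod, since that is too little for tilapia at this ratio too. Start from collagen at pH 3, leave out neutralizing buffer, and match salt, temperature and setting time. If the ratio is responsible, the low-NHS series should rise smoothly towards a plateau, and you can take your cod calibration from those measurements.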